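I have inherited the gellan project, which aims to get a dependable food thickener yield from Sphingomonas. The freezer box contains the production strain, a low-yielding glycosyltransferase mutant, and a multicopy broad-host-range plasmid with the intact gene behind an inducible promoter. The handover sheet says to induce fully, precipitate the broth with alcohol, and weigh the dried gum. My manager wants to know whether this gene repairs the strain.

A poor yield after full induction would be ambiguous, because too much transferase can cut polymer output just as too little does. The promoter's leak might suffice, so my first test will be the flasks without inducer.

I'll give both strains either the gene or empty plasmid, grow each induced and uninduced, and compare gum per unit biomass at equivalent growth stages. Consistent recovery without inducer means the gene works. If inducing it hurts the production strain compared with empty plasmid, I can't trust a failure at that dose. This host may still need induction, which the paired flasks will show.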